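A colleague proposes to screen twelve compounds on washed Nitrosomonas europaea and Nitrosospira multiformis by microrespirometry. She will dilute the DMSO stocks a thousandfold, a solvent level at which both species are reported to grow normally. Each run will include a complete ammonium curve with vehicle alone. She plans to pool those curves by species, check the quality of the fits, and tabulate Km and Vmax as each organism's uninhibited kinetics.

The table needs curves without DMSO. At 0.1%, the solvent reduces apparent Km and Vmax in both species by roughly one third, despite normal growth and good fits. Laboratories' results disagree, so she should check this on split cultures, taking ammonium to saturation with and without solvent. She should set an acceptable bias first, then compare each parameter's change, with its confidence interval, against it. Vehicle remains the proper comparator for the twelve compounds. Unless both parameters pass, she should fill the table from the solvent-free curves.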